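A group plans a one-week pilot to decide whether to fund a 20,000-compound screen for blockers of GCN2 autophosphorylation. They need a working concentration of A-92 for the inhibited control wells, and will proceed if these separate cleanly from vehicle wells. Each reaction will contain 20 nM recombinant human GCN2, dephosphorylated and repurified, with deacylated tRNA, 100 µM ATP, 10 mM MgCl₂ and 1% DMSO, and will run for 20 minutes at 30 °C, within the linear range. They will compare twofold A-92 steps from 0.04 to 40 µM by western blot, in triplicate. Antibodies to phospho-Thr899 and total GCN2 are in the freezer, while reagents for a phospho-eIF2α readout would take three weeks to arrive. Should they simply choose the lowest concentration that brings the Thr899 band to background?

Let's start with A-92 entering the tube. It could precipitate or stick to plastic at the top of the series, but we are looking for the low end of a plateau, with DMSO constant throughout. It then competes with 100 µM ATP, which may raise the concentration needed, but we are titrating under the conditions we intend to use. Binding to 20 nM enzyme could deplete it at the lowest steps, which would matter for an affinity measurement but not for an empirical working dose.

Once bound, could it activate the kinase? Some ATP-competitive inhibitors stimulate GCN2 at partial occupancy, but our thousandfold range would show that as a stronger band, and we would not choose such a dose. At high concentrations in cells we might worry about other stress kinases, but this purified reaction gives the compound none to act on.

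Next we consider the phosphate. The enzyme starts dephosphorylated, so old Thr899 signal should not mask inhibition, and the reaction is linear at 20 minutes, so the vehicle signal has not plateaued. Phosphate can go to other sites, but Thr899 is the activation loop site and directly reports the event we want to block. Phospho-eIF2α would report a different reaction, so waiting three weeks would not improve this decision.

Finally, the band could fade because protein was lost through aggregation or poor transfer. The total GCN2 antibody already on hand covers that, and the triplicates will show whether inhibited and vehicle reactions separate cleanly.

So yes, we can be confident in choosing the lowest concentration that brings Thr899 to background in all three replicates, with total GCN2 unchanged. We should include a reaction without ATP on each blot, so that background is a measured level.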